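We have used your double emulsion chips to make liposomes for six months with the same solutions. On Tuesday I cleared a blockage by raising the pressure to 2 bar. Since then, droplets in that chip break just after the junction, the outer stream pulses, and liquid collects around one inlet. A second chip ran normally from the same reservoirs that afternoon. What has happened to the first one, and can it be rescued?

The 2 bar most likely opened a leak at that inlet, either by loosening or splitting the port or by lifting the bond around it. Escaping liquid makes the flow unsteady, which breaks the droplets. The second chip clears your solutions and pressure supply.

Dry the area, run at normal pressure and watch under the microscope. If liquid wells up around the tubing, cut a fresh square end and reseat it, or replace the connector. A small split in PDMS can often be sealed by drying it, adding a collar of fresh PDMS and curing at about 65 °C for two hours. If liquid creeps between the layers, the bond has failed and I'd retire the chip, as patches seldom hold.

Once it's sealed, flush with filtered outer solution to remove trapped air or leftover debris, either of which can also cause pulsing. If flow is steady but droplets still break and oil clings beyond the junction, the hydrophilic coating is damaged too and needs renewing.

I'd give it one repair attempt and carry on with the second chip meanwhile. For the next blockage, try a gentle backflush with the affected inlet open, keeping oil away from the coated channel.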